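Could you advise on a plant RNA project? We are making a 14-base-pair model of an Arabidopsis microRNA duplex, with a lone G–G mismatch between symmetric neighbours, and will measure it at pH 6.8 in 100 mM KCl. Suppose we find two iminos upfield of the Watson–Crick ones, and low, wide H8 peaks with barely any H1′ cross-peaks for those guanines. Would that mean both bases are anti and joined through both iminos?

A cross-peak can be faint because its protons are far apart or because broadening has flattened it, and an imino can be visible whenever it exchanges slowly enough with water. With wide H8 peaks, your result would establish neither anti bases nor two bonds.

That pattern is known in short DNA and RNA duplexes at pH 5.4, where it probably reflects a Hoogsteen pair swapping syn and anti partners, with only the anti imino bonded. At your pH and salt, treat this as a candidate to test.

Keep your buffer and record aromatic and imino spectra at several temperatures comfortably below melting. Wherever H8 is sharpest, run a short-mixing NOESY. A mismatch H1′–H8 peak that clearly exceeds those of the normally paired guanines indicates syn.

If nothing sharpens, try a strand with N1-methylguanosine at the mismatch and see whether its C8 lies downfield. Because methylation could create that conformation, rely on it only if the remaining iminos closely match your original duplex.

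Leave out the anti and hydrogen-bond restraints, and test the Hoogsteen model first.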